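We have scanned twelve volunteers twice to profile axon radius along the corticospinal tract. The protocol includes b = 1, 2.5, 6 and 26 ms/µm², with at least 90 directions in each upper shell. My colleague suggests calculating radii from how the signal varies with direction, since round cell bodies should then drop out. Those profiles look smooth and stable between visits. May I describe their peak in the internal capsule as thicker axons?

Not yet. That spherical variance (SV) removes somas, but glial branches can still enlarge its radius, and usually enlarge the spherical-mean (SM) radius more. Both can be stable while disagreeing, whereas purely axonal signal makes them coincide.

From segment-averaged upper shells, form y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3). Convert each using r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), with κ = 7γ²G²δ/(48D₀) and D₀ ≈ 2.5 µm²/ms. Compare their paired differences with your between-visit differences, simulating noise and sweeping parallel diffusivity D∥ over 2.0–2.6 µm²/ms. If a gap remains, report two effective MR radii without crediting axons alone.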